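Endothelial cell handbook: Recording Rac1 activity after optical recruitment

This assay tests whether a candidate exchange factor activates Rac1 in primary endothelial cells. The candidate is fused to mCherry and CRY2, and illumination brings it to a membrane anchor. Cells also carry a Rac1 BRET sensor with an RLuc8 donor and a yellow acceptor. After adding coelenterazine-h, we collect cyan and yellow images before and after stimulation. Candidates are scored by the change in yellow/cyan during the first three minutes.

1. Set the stimulus to one 100 ms pulse at 490 nm, through a filter that rejects light near 440 nm. This is the most important setting. Although CRY2 absorbs best around 450 nm, light in that region can reversibly dim RLuc8 with coelenterazine-h and make an inactive candidate score positive for up to about two minutes. Ratios offer no protection, because fractional losses of c in cyan and y in yellow scale the result by (1 − y)/(1 − c). For example, a 20% fall confined to cyan would read as a 25% response.

2. Locate cells using mCherry only. Browsing with blue excitation would activate CRY2 before the baseline is recorded.

3. Calibrate by watching the red tag move from cytoplasm to membrane. Begin at about 55 µW/cm², which over 0.1 s delivers 5.5 µJ/cm², and keep the lowest dose that works reliably. Translocation shows that CRY2 has responded, whatever the sensor reports.

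4. Pulse a dish expressing the sensor without CRY2, with substrate present and all settings unchanged. Proceed only if its ratio holds steady. An unlit dish cannot substitute, since the disturbance requires light.

5. Review the two emission traces before scoring. Treat a sharp cyan dip that resolves within two minutes as suspect, and compare it with the dish from step 4. Its shape alone is inconclusive because increased energy transfer also takes light from the donor.

6. If an actuator must be driven near 440 nm, use as little light as possible, time the recovery in the sensor-only dish, and omit the affected frames. Very short, weak pulses may prove harmless, but confirm that first.

These starting values rest on limited work in HeLa cells, and the mechanism of dimming is unsettled. Repeat steps 3 and 4 whenever the cell type, luciferase, substrate, or photoreceptor changes.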